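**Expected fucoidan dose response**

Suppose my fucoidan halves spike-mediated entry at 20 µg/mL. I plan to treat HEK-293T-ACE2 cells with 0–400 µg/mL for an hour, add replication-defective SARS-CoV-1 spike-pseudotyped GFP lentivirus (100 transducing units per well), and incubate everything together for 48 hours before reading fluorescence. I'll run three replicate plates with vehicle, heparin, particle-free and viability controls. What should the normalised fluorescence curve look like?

Each successful entry can lead to an integrated GFP gene, so at this low input, fluorescence is roughly proportional to entry. Fucoidan could distort that by inhibiting reverse transcription or expression, but a large polyanion has little access to the cytosol, and it absorbs negligibly at GFP wavelengths. The readout should therefore follow the entry block.

Expect a descending sigmoid against log concentration, with vehicle at 100%, particle-free wells at 0% and the midpoint near 20 µg/mL. Assuming a Hill slope of one and complete inhibition, rough values are 90% at 2 µg/mL, 50% at 20, 17% at 100 and 5% at 400, with some scatter from having only 100 transducing units per well.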